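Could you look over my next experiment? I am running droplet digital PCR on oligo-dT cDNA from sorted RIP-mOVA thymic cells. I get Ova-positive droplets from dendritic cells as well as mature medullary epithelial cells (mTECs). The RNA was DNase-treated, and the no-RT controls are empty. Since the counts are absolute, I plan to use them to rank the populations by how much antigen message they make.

Find out which strand you are counting before you rank anything. Oligo-dT copies polyadenylated antisense RNA too, and either strand lights up a droplet. DNase and no-RT controls cannot reveal this.

Broad Ova signal is also expected from ordinary qPCR in RIP-mOVA, whereas RIP-OVAhi gives signal only in mature mTECs, so the shared promoter guarantees nothing. Antisense transcription is a plausible but unproven explanation, and your dendritic cells could truly express Ova.

1. Split each population's RNA into three reverse transcriptions. Use the reverse primer to copy sense RNA, the forward primer to copy antisense RNA, and enzyme without primer to measure self-priming.
2. Count all three by droplet PCR alongside nontransgenic controls. Change to tagged primers if self-priming is substantial.
3. Subtract background to obtain sense copies (S) and antisense copies (A). Rank by S per equal RNA input, and also report S/(S+A).
4. Validate the assay with known RNA of each strand, measure Epcam to assess carryover, and locate sense RNA in sections alongside cell markers.

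Reserve any claim of antigen transfer for cells that lack sense RNA yet present the antigen.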